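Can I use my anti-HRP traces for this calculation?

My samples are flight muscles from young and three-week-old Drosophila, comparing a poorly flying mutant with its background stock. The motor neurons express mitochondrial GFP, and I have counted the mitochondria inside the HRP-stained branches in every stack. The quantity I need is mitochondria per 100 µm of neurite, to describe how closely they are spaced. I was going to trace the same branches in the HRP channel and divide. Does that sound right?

Anti-HRP labels neuronal membrane whether or not that membrane bears intact synapses. This causes trouble when people take arbor length as a measure of synaptic health, because aging poor fliers can keep or extend their branches while the synapses decay. For that question, they need the fraction of boutons retaining Synapsin and dPak.

You are using length as the physical distance along which mitochondria are distributed. Every stretch of neurite belongs in that denominator, whatever the state of its synapses, so your plan is right.

Trace the branches in three dimensions, within exactly the volume used for counting, and keep the fiber, region and depth consistent among flies. For each animal, calculate 100 × mitochondria / traced length in µm. Then compare the age-related change in the mutant with that in its background, using a genotype-by-age interaction.

As with any density, show the counts and lengths beside the ratio, so readers can see which one moved. Your existing two channels contain everything this calculation requires.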